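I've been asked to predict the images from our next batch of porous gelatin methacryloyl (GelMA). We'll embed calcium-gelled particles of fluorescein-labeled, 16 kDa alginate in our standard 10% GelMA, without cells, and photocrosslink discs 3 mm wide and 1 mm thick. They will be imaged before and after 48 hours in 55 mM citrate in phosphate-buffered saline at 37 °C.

Such a long citrate soak would harm cells, but these discs contain none.

The template does have to leave through an intact network, and barriers can retain material that would disperse readily in the open. With alginate of about 170 kDa, residue can outlast two days of leaching, probably because the chains are too long to slip through GelMA.

That explanation needs long chains, and ours are already 16 kDa. This size, disc geometry and bath are the conditions under which clearance is expected, so there's no reason to heat the stock or extend the soak. I predict bright particles beforehand and dark pores afterwards. Results vary among labs, and the planned images will check ours. I'll run the batch as written.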